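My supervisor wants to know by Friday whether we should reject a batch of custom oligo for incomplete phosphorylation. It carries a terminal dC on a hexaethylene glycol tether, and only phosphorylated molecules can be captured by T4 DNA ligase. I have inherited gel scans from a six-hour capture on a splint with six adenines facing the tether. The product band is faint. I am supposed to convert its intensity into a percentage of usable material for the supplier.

I cannot blame the batch yet, because this splint would leave even fully phosphorylated material mostly unligated. Six stacked adenines span about 29 Å, while the tether typically reaches 19 Å. Spacer bases must fit that reach or loop out, which thymidines apparently do far more readily. I will repeat the capture with two unpaired thymidines, ligase in slight excess and ATP at or below 33 µM, following it to a plateau beside a known phosphorylated control. Only a shortfall against that control, counting adenylate as phosphorylated too, would support a complaint.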